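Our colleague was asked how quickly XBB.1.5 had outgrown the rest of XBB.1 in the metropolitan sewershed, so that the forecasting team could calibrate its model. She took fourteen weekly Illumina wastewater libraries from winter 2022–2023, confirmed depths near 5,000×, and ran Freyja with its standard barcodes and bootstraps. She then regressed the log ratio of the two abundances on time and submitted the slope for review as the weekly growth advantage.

This slope could be too steep or too shallow while looking precise. Each barcode represents a lineage's root, whereas circulating genomes have additional mutations, sometimes shared with the neighboring lineage. Abundance can leak between the two, and the leak changes as the population does, which tilts the regression. Neither high depth nor resampling exposes it.

I recommend recomputing the abundances from individual haplotypes with WEPP. Give it the reads, primer positions, reference and a complete mutation-annotated tree for that winter, including lineage labels and inferred ancestors.

Mask bases under Phred 20 and alleles under 0.5%, and combine haplotypes that differ only where coverage is absent. Place each read by parsimony with weight 1/[(1 + mismatches) × number of tied placements]. Score nodes by multiplying total read weight by the square root of the genome fraction those reads span. Take the winner, remove its reads from other scores, and continue for up to 300 nodes.

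Expand to roughly 5,000 candidates by adding neighbors, then minimize the depth-weighted absolute gap between observed and predicted allele frequencies. Working upward from the rarest, fold haplotypes under 0.5% into their closest candidate and refit. Bring in neighbors within two mutations of those left, and cycle until nothing changes or ten rounds have run. Then total XBB.1.5 and the remainder of XBB.1 without overlap, counting aliased descendants.

Before regressing, inspect alleles that combine a weighted residual beyond two standard deviations from the mean, depth above 60% of average, and error above half the observed frequency. They may indicate missing variants, poor selection or artifacts. If indistinguishable haplotypes straddle the groups, pool them and report that the ratio is unresolved.

Support for the method is still modest, so simulate a known takeover using real genomes and check the recovered slope. Compare the sewage curve with clinical proportions too, allowing about a week's offset. Then rerun the regression for the forecasters.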